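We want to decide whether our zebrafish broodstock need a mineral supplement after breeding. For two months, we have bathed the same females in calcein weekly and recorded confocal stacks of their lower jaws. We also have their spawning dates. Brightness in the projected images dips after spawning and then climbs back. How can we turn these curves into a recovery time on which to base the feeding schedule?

Start with what emits the light. After background subtraction, a summed projection contains

S(t) = B(t) + C(t),

where B comes from bone and C from the calcein-stained dead caps of breeding tubercles. Hence ΔS = ΔB + ΔC. Shedding, common after spawning, can erase C within a day, and staining returns after 7–14 days. Even constant B therefore yields an apparent recovery curve.

Because C varies, subtracting a baseline fails. Because C is superficial, depth separates it. Find the epidermis in each stack's orthogonal views, mask it, and project again. Fit a recovery time only if B still dips.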